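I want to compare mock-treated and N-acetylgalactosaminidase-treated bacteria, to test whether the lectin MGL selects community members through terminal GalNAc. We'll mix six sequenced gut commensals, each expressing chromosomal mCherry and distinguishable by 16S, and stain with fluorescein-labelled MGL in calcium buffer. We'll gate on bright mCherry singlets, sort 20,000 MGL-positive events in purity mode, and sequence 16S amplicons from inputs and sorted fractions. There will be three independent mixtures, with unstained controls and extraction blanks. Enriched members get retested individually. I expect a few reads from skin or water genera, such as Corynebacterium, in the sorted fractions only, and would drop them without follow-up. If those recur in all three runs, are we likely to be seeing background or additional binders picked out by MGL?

A 16S read tells me that a template reached the PCR, which needn't mean it came from a cell that passed the gate. Twenty thousand bacteria hold only around a tenth of a nanogram of DNA, so traces from reagents, sheath fluid or handling could show up in the sorted fractions while being swamped in the dense inputs. That would look like enrichment. It would also recur, because independent mixtures still share a sorter and reagents. Even clean extraction blanks wouldn't exclude it, since they never pass through the instrument.

Could a real extra binder give the same pattern? A rare organism can go undetected in an input and appear after selection, and a Corynebacterium could plausibly carry sugars that MGL binds. But it would have to enter a defined six-member mixture and then pass a bright mCherry gate without the gene. Natural red fluorescence from porphyrins should be weak under mCherry excitation. It could ride along with a labelled cell, although singlet gating and purity mode make that uncommon, and being a passenger wouldn't demonstrate binding anyway. Free DNA in the droplets, by contrast, needs to pass no gate at all.

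Might I be discarding one of my own strains under the wrong name? All six are sequenced and distinguishable by 16S, so their reads can be matched directly, and a few sequencing errors won't turn one into an unrelated genus.

Nor should dropping a few reads materially shift the proportions of the six. The GalNAc question rests on how their selection changes between mock and enzyme treatment, and enriched members get individual retests.

I'd read sparse skin or water genera as background, even in all three runs. I'll drop them without follow-up and run the experiment as planned.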